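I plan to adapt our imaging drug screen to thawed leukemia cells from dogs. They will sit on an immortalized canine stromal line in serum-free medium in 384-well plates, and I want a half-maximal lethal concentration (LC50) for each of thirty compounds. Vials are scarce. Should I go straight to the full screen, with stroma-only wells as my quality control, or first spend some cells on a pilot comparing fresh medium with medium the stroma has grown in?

I'll run the pilot. Thawed pediatric acute leukemia cells can detach immortalized mesenchymal stroma in fresh AIM-V in 1536-well plates, while stroma-only wells stay intact. Those controls would pass a plate whose potency estimates I couldn't trust. For human acute myeloid leukemia, stroma-conditioned medium markedly reduces detachment. With dog cells, another feeder and larger wells, both the problem and the remedy need checking.

I'll rinse spare stroma at 70% confluence with PBS, incubate it in serum-free medium for three days, then collect and centrifuge that medium. I'll split one thawed aliquot between fresh and conditioned medium, with the conditioned suspension making up one third of the final well volume. Both arms go in replicate on one plate, alongside stroma-only wells given matching additions.

At 24 and 96 hours, I'll examine the cocultures for holes and dense clumps. Where both layers hold, I'll compare survival and LC50. If only the fresh-medium layer lifts, that sample gets conditioned medium. If nothing lifts, I'll try other samples, and keep fresh medium if they hold too.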